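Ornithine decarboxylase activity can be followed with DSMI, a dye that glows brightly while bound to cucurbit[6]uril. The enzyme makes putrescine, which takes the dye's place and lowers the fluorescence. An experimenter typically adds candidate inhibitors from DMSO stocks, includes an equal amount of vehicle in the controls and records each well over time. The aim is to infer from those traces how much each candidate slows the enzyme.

Fluorescence tracks bound dye, but DMSO also binds the host. Simple competition leaves a signal fraction of 1/(1 + D/H), where D is the DMSO percentage and H, about 0.056%, halves the signal.

Setting D to 0.5% leaves a tenth, in controls too, so matching cannot recover the window. Keeping roughly nine tenths requires D ≤ 0.005%.

Therefore, use aqueous stocks, or react separately and dilute at least D/0.005-fold into the reporter, checking that putrescine remains measurable. H rests on limited evidence, so titrate DMSO against your own reporter.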